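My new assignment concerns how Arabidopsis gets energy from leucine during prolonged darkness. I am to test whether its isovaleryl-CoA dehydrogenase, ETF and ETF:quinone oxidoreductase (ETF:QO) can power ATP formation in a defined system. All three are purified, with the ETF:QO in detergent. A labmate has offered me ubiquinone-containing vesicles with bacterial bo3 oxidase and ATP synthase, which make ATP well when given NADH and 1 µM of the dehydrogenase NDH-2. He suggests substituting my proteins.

ATP appears in this assay when electron flow drives proton pumping and the membrane holds those protons for the synthase. ETF:QO added to finished vesicles can sustain electron flow while spoiling ATP synthesis, probably through leakage, even where NDH-2 is harmless. Trouble can begin near 0.5 µM. That figure comes from bacterial enzyme, so I would need to titrate mine into the NADH assay to know its limit.

I will therefore build fresh vesicles. After 10 minutes on ice in 0.5% cholate, 4 mg of quinone-containing liposomes will receive 200 µg ATP synthase, 35 µg bo3 oxidase and finally 120 µg ETF:QO. Only after another 15 minutes at 4 °C will I desalt and pellet them.

Their NADH-driven ATP output should match a batch without ETF:QO. I will then supply about 4 µM each of ETF and dehydrogenase with 5 mM isovaleryl-CoA, verify oxygen uptake, and score only gramicidin-sensitive ATP. Yields may be small, so I will check dehydrogenase turnover before interpreting a negative result.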